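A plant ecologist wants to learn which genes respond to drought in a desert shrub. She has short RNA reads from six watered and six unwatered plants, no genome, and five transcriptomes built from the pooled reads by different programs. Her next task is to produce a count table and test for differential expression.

Before counting anything, rank the five assemblies under both RSEM-EVAL and TransRate, with identical reads and one length cutoff, and resolve disagreements by measuring whole-gene recovery and redundancy separately. The reason lies in how reads arise.

Each read samples a short stretch of one transcript. Omitting that transcript leaves many reads unexplained, which costs RSEM-EVAL's likelihood dearly. Repeating or misjoining it leaves most reads explained, and the size penalty may cost comparatively little. Complete but bloated assemblies can therefore win.

TransRate asks how well reads support each contig. Duplicates compete for reads and suffer, whereas an accurate fragment can do well. Lean but broken assemblies can therefore win.

Both defects scatter a gene's counts, so each needs its own measure. Eliminate assemblies clearly deficient in complete BUSCOs or in proteins almost spanned by one contig. Among similarly complete ones, minimize duplicated BUSCOs and uncovered bases, then quantify against that assembly.

This argument predicts only tendencies. Findings vary among laboratories and the benefit to expression estimates is untested, so check whether your rankings actually diverge.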